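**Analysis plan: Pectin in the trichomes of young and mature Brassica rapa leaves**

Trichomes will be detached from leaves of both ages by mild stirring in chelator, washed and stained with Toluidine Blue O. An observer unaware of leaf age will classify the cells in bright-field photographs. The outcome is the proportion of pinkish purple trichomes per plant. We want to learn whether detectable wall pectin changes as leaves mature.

Incubation will provisionally last one hour in darkness. In Arabidopsis, five minutes colors vortexed trichomes but misses most stirred ones, presumably because unbroken walls delay uptake. A brief stain could thus confuse leaf age effects on permeability with effects on pectin. As this timing is unverified for Brassica, pilot aliquots will be read after 5, 30, 60 and 120 minutes. All samples will then receive one duration at which positive proportions have stabilized for both ages. Paleness will suggest reduced pectin only if it persists and Ruthenium Red agrees, subject to chemical confirmation.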